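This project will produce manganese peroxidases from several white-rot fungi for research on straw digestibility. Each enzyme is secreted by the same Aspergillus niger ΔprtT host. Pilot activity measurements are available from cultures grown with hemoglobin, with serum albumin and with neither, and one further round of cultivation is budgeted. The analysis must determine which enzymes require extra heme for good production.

A quick comparison would label every enzyme that favours hemoglobin over albumin as heme-limited. That label could be false, since albumin captures little of a benefit that heme-free soy or milk can reproduce fully, even with prtT deleted.

The remaining round will therefore include soy protein at 5 g/L and skim milk at 7.5 g/L, prepared from autoclaved stocks. Each will have a filtered hemoglobin reference at equal protein dose. Unsupplemented, hemin-only and protein-plus-hemin cultures will complete the design. All will contain 5 g/L casamino acids and be sampled on days one through four.

For each enzyme and day, we will report F = (P − U)/(H − U), where P, U and H are blank-corrected activities with heme-free protein, no supplement and hemoglobin. An F near or above one will indicate that hemoglobin's titre is attainable without added heme. Heme supply will become a priority only where hemin itself improves activity.

Hemin may have no effect, but the literature is divided. We will prepare it fresh and verify each enzyme separately.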